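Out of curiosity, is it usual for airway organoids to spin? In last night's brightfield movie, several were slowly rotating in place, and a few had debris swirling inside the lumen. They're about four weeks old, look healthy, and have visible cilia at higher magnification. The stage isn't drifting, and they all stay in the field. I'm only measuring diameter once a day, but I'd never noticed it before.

Yes, it's quite usual, and it's generally a good sign. By four weeks, airway organoids often have well-differentiated ciliated cells, and their beating can move both the luminal contents and the organoid itself.

What you see depends largely on which way the cilia face:

- Swirling debris means cilia are beating into the lumen and stirring mucus and shed cells. This is the typical arrangement for organoids embedded in gel.
- Rotation of the whole organoid can come from cilia on the outer surface pushing against the surrounding fluid. This is most common in suspension or where the gel has thinned or softened.
- Very slow rotation, over hours, can also come from cells crawling together against the matrix, which epithelial spheres do even without cilia.

Sometimes a turning plug of mucus makes the whole organoid seem to spin. If you're curious, follow a distinctive bump on the outer wall and see whether it moves too. You probably hadn't noticed any of this because ciliation increases as cultures mature, and a quick daily look easily misses motion that is obvious in a sped-up movie.

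You don't need to change anything for your diameter measurements. A round organoid measures the same whichever way it faces. Oval ones may vary a little from day to day as they turn, so focus on the widest plane and average the long and short axes, or calculate an equivalent diameter from the outlined area.

If you'd like to see the beating properly, record a few seconds at 20x or 40x, ideally at 100 frames per second or more. Keep the plate at 37°C, because cilia slow down as they cool. They typically beat around 5 to 15 times a second, so an ordinary time-lapse only shows the movement they cause. Save last night's movie too, as the swirling is handy evidence that your cultures have working cilia.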